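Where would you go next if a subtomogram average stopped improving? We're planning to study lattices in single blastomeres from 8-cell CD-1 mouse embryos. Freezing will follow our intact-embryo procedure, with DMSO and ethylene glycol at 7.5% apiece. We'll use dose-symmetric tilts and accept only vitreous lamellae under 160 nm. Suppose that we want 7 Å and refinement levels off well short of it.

Most people would blame thick lamellae, but your cutoff already deals with those. Ask instead which setting was chosen for a different sample and has only ever been checked from one side. If you verify that there is enough of something and never ask whether less would do, you can carry its drawbacks indefinitely.

In your case it is the cryoprotectant, chosen for an embryo more than twice the width of your cells. Selecting vitreous lamellae can't expose an excess. Meanwhile the protein becomes harder to distinguish from solvent, probably making alignment less precise, and you might abandon a reachable target. How much resolution this alone costs is unknown.

I'd refreeze at 2.33% of each, which vitrifies these blastomeres reliably. Give them 3 minutes in KSOM at 1.75% of each and 3 minutes at 2.33%, and spread them out before blotting. Don't plunge straight from the first bath for data collection, as 1.75% isn't enough. Test around 2.33% on your freezer and settle on the lowest dependable value.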